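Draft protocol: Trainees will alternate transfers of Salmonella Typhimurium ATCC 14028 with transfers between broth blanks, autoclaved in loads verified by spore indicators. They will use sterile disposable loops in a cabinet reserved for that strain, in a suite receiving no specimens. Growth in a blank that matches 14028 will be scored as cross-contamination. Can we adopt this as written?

Comments: Unsterile broth would be the usual objection, but the verified loads answer it. Calling a match contamination can be unsafe, because this lineage also lives outside laboratories, and a stool or food sample may truly contain it. That ambiguity needs material that could have brought the organism in. A sterile blank has no such history, and no specimens are handled nearby, so the stock is the source to blame. Proceed as drafted.

1. Label the blanks in transfer order.
2. Incubate them overnight at 37 °C and identify any growth.
3. Score matches as cross-contamination, and have the trainee repeat the exercise after coaching.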